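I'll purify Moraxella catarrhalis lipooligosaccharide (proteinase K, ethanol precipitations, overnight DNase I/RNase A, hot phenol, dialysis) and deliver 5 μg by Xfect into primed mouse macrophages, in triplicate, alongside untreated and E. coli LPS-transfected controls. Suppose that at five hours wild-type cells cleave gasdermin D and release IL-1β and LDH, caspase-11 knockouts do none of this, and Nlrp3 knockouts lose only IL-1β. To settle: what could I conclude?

Transfection puts LOS in the cytosol, where caspase-11 can bind its lipid A. Active caspase-11 cleaves gasdermin D, whose pores lead to lysis and LDH release. Potassium loss through those pores then activates NLRP3 and caspase-1, which matures IL-1β. In this pathway, all three readouts need caspase-11, but only IL-1β needs NLRP3, exactly as in the supposed result.

Xfect would also deliver any leftover bacterial DNA, so could AIM2 be responsible? Little DNA long enough to activate it should survive overnight DNase treatment. More decisively, AIM2 activates caspase-1 through ASC without needing either caspase-11 or NLRP3. If DNA were contributing appreciably, the caspase-11 knockouts would still cleave gasdermin D and die, and both knockouts would still release IL-1β. They do not, so DNA does not explain the response.

I could conclude that cytosolic M. catarrhalis LOS activates the non-canonical inflammasome in primed mouse macrophages. It causes caspase-11-dependent gasdermin D cleavage and pyroptosis, with NLRP3 required downstream for IL-1β release but dispensable for cell death. The E. coli LPS control should show the same pattern across genotypes, and untreated cells should stay at baseline.

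Since I am delivering the LOS myself, the claim is that it is sufficient to trigger this pathway once it reaches the cytosol.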